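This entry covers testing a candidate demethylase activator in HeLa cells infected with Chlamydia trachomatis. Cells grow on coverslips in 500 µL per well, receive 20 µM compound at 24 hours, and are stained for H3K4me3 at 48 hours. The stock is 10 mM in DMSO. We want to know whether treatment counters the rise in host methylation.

1. Keep the medium already in the wells. Replacing it at 24 hours partly suppresses hypermethylation by itself. Refeeding every well would be fair, but would leave less signal to reduce.
2. Calculate the addition as well volume × final concentration / (stock concentration − final concentration), here 1.0 µL.
3. Mix it into 100 µL drawn from that well, return the liquid, and rock to distribute it evenly. Do likewise with DMSO for vehicle wells.
4. Include untouched and fresh-medium-only wells, because their difference exposes the refeeding loss. Run all four conditions in triplicate, both infected and mock.
5. Mask inclusions, which take up DAPI. Since only some cells respond, report nuclear intensities and the percentage exceeding twice the matching uninfected mean.
6. Confirm hypermethylation in untouched infected wells, then check that vehicle wells retain it. This matters because the advantage of this dosing route is inferred and needs local confirmation.
7. Compare compound with vehicle, including inclusion fluorescence, because slowing the bacteria can lower methylation indirectly.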